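A pull-down is meant to show whether two proteins still associate. A fragment of the cell protein Alix holds its partner Gag at two sites, however, so a mutation can destroy one contact while the other keeps the test positive. The mutation appears to have spared binding.

Microscopy of lamins, which form a mesh lining the nucleus, has a similar weakness. A mutant that assembles poorly can still sit at the nuclear rim, held there by its lipid anchor. Each test records an end state that either of two supports can maintain.

**Worked case**

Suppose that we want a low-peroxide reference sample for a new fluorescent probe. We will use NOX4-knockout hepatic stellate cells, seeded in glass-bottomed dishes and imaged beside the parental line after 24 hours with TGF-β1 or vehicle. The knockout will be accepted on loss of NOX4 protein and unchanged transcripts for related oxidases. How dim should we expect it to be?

It may not be dim at all. NOX4 corresponds to the broken contact or failed assembly, NOX1 to the second contact or anchor, and fluorescence to the reassuring end state. A faithful probe could be rejected for reporting peroxide that is really there.

The parallels suggest persistence, but cannot predict a further peculiarity of these cells: basal H₂O₂ can exceed the parental level even as the response to TGF-β vanishes. NOX1 sustains it without any increase in its own expression. The shared subunit p22phox rises, though whether that causes the extra activity is unproved.

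Because laboratories disagree, establish what your own knockout does. Use Amplex Red to obtain H₂O₂ per mg protein per hour for both genotypes under both treatments, and immunoblot p22phox and NOX1's other partners. If output is high and flat, transfect NOX1 siRNA. Adopt those cells as the reference only once their absolute rate has fallen.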